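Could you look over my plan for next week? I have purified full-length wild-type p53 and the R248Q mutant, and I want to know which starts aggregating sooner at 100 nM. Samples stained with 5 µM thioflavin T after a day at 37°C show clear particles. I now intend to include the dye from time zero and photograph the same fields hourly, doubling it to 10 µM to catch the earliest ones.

Plan on 1 µM instead, which shows individual p53 aggregates without appreciably altering assembly. Your endpoint stain met finished particles, whereas 10 µM during growth can inhibit the very process you are timing.

First, incubate 100 nM protein in 0, 0.5, 1, 5 and 10 µM ThT, since even 5 µM is not established as harmless. Second, match the final dye concentrations so that staining cannot mask losses, and measure counts, areas and brightness. Third, film both variants at the lowest level that gives visible particles and behaves like growth without dye.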